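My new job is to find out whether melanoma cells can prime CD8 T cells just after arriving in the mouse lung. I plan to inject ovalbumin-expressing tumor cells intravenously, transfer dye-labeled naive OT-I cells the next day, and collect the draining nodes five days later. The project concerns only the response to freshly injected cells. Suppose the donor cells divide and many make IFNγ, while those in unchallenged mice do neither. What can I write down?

I remember that a transfer this early can mislead. Established lung melanoma nodules can activate CD8 cells yet yield few IFNγ producers, even in tumor-free nodes, while day 1 transfers respond well. Labs get differing results, so for a claim about established tumors I would check our model at day 7, with a noninvasive line alongside.

But my question is about freshly injected cells, and day 1 samples exactly that. I'll keep the schedule and, given that result, conclude that the newly injected cells prime IFNγ-producing T cells.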